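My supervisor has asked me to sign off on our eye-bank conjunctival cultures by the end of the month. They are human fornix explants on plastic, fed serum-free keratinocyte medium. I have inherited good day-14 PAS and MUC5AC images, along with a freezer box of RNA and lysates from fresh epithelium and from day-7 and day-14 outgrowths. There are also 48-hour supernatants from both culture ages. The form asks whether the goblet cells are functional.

A quick yes based on the images could credit these cells with making mucin that they merely still contain. Even positive supernatants would not settle it, because release can continue after the message is gone.

The fresh samples are therefore my most valuable tubes. Comparing only the two culture ages would miss an early collapse. After confirming that explants were excluded, I will subtract the mean Cq of several stable genes from each MUC5AC Cq. Assuming near-perfect efficiency, each donor's remaining expression is 2^−(cultured ΔCq − fresh ΔCq). I will believe a blank only when the references and fresh target amplify.

Next I will run reduced lysates on 3–8% Tris-acetate and quantify the MUC5AC smear near and above 500 kDa per microgram. Lingering small bands earn no credit. UEA-1 assays of lysates and supernatants, each divided by cell protein, will give storage and secretion.

I will sign only if transcript and full-size protein remain convincing beside the fresh samples and all four measures hold between harvests. Nobody has validated thresholds, so sister-culture variation must guide me.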